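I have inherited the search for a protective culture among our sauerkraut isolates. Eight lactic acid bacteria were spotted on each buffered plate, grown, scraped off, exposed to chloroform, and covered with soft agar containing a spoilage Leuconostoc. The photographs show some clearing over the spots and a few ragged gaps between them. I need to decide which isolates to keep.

Gaps like these can form when a poorly diffusing peptide stays on the surface and molten agar sweeps it along, sometimes far from its maker. If I count only halos, or credit the closest isolate, I could keep the wrong strains. I will record streaks and detached patches as possible activity, then retest every isolate from affected plates alone, alongside a producer-free plate. Inhibition must recur, though its shape may change. This explanation rests on limited Bacteroides evidence, so I will also pour replicates from different sides and see whether streaks follow.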